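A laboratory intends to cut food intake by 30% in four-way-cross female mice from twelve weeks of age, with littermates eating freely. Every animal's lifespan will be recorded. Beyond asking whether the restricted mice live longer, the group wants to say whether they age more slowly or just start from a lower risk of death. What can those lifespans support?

Lifespans yield each arm's hazard, modeled as A·exp(bt) from diet onset. The treated-to-control ratio is then (A₁/A₀)·exp[(b₁ − b₀)t]. One overall hazard ratio cannot determine both factors.

In diverse females, early restriction roughly halves hazard, yet it can lower A and raise b in one cohort and significantly alter neither in another housed and fed differently. It follows that one cohort's split cannot classify the diet.

Compare both effects directly across independent cohorts begun at twelve weeks, classifying only under conditions where they recur. For this cohort, publish survival curves and the Cox ratio, leaving the aging rate undecided.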